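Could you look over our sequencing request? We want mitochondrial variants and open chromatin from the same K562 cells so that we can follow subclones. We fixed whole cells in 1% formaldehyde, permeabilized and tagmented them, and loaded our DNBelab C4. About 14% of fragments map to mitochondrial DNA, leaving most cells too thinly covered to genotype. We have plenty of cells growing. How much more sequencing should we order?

Remake the library before ordering more. Formaldehyde works on 10x but recovers mitochondrial DNA poorly on C4, possibly because crosslinks obstruct the polymerase inside droplets. Fix fresh, washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice. Spin at 300 × g for 5 minutes at 4°C, wash in cold PBS, then permeabilize and tagment. Methanol forms no crosslinks, and you can expect roughly half or more of fragments to be mitochondrial, with better transcription start site enrichment. The evidence is limited, so confirm both by shallow sequencing first.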